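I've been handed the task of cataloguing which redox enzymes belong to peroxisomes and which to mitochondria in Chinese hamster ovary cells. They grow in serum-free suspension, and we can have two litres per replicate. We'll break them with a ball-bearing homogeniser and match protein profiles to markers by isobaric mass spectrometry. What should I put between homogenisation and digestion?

Most people would fret about getting enough of a minor organelle, but two litres of culture is ample. The real issue is that success hangs on one particular pair, while methods earn their reputations on average performance. Each method reads some physical difference, and helps only if the pair has it. At equilibrium, position reports density. During pelleting, speed goes as diameter squared times the density excess over the medium.

Mitochondria run to about 2.5 µm, whereas peroxisomes seldom exceed 0.8 µm. If I reach for a gradient because it seems more refined, I give up that contrast. Should their densities prove similar, enzymes confined to one organelle could end up unassigned, or wrongly listed in both.

Finely stepped differential centrifugation of a gentle lysate can separate these profiles clearly, with size the likely but untested explanation. In one human line it does better than 8–18% iodixanol. Laboratories don't all agree, however, and in mouse liver a denser gradient after pelleting works well, with peroxisomes banding denser. I can't assume how hamster cells will behave.

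I'll pilot the spins first: detergent-free isotonic sucrose, 200 × g to remove unbroken cells, nine pellets ending near 120,000 × g, and the supernatant as fraction ten. Distances between the normalised marker sets should clearly exceed those within them. I'll also score peroxisome/ER and lysosome/mitochondrion, two likely weak points. If the pairs I need resolve, I'll adopt the spins, and otherwise I'll test pelleting followed by 20–27.5% iodixanol steps.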